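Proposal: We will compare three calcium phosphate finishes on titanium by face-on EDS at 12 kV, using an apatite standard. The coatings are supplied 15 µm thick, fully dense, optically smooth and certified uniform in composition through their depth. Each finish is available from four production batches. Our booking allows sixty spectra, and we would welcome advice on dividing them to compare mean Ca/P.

Review: Many readers will ask about signal from the titanium, but a beam reaching roughly 1–1.5 µm cannot get through 15 µm of dense coating.

Replication is useful only if the readings are comparable. On rough, layered anodized coatings they may not be, since face-on ratios can run high by varying amounts, perhaps through uneven absorption, deposits or depth mixing. Your coatings, however, are smooth, thick and uniform, which is the specimen that standard EDS corrections assume. The intact face is suitable as proposed.

Spend the booking on independent batches. Take one disc from each batch of each finish, and measure five well-separated fields on each. Average within discs, then compare finishes with four replicates apiece.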